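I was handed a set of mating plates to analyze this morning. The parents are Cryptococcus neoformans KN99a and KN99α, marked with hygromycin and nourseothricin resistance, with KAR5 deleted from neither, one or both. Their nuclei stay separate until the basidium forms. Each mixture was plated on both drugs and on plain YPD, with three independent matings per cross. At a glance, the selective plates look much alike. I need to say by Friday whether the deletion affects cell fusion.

Can I read these counts as fusion? A product has to grow before I can count it, so I should ask whether this deletion would interfere with that growth. It can where nuclei normally merge shortly after the cells do. In C. deneoformans, I would expect losing KAR5 from even one parent to cost roughly two thirds to three quarters of the colonies with cell fusion intact, and I would need microscopy to interpret the drop.

My strains, however, postpone karyogamy until the basidium. Their wild-type fusion products already grow with separate nuclei, so the step that needs Kar5 comes after the outgrowth these plates require. The ordinary analysis is appropriate, and I have no reason to add imaging or replate more heavily.

I will correct the counts for dilution, divide double-resistant colonies by the YPD total for each mating, and express each mutant frequency relative to wild type. I will show the spread across the three replicates. If the frequencies agree, I will report no detectable effect on cell fusion.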